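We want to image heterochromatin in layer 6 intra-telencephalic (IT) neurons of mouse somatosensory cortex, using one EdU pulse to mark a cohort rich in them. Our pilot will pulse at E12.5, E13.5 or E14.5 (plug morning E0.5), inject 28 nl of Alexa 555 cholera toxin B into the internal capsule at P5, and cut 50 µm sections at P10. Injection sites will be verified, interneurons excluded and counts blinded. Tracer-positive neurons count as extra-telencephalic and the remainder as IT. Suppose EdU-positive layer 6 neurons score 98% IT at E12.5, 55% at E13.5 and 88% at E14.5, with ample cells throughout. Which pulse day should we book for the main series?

On the numbers alone we would take E12.5, but our IT score is really the fraction of cells that failed to pick up tracer. A neuron lands in that category if it projects within the telencephalon, but also if its descending axon missed our 28 nl deposit or took up too little to see. Verifying the site does not establish that every descending axon was labeled.

Could uniformly poor labeling explain the pattern? We tag 45% at E13.5, so the method can catch at least that share of descending neurons. At similar efficiency, the 12% tagged at E14.5 would imply no more than about 27% extra-telencephalic cells, still leaving a strongly IT cohort. Transport time is no great worry with five days available, and ordinary corticothalamic axons have passed through the capsule by P5. EdU dilution favors cells that stopped dividing soon after the pulse, which is what we want, while interneurons are already excluded.

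The harder issue is whether the tracer treats all cohorts alike. Corticothalamic neurons are generally born early in layer 6, with IT neurons weighted later, so a rise from 55% to 88% makes developmental sense. An almost pure IT population just before the corticothalamic peak is much less expected. An E12.5 pulse can heavily label subplate and layer 6b, whose neurons include locally projecting cells and cells whose descending axons may label poorly at this age. All would score as IT without being the layer 6a population we mean. Ample counts and blinding would simply make that misclassification precise, and we could end up describing subplate heterochromatin.

We will book E14.5. We are reasonably confident it is the best choice, although 88% is an upper estimate and the subplate explanation remains an inference. As our one safeguard, we will stain spare pilot sections to confirm that its EdU-positive, tracer-negative cells sit above layer 6b and are Satb2-positive and FOG2-negative, so their identity rests on more than an absence of tracer.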